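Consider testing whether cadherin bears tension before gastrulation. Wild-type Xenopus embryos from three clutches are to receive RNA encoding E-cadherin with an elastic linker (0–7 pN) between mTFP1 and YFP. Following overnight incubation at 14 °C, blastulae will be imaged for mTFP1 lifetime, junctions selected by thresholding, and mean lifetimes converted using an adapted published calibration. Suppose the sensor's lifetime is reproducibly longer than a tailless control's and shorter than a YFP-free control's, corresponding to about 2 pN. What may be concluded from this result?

Let's put the three lifetimes in order. The tailless construct cannot couple to actin, so its relaxed linker gives strong energy transfer and the shortest lifetime. The YFP-free construct gives the longest because it has no acceptor. Our sensor lies between them, where a working, partly stretched linker should be.

Could the amount of sensor mislead us? Injected cadherin joins the embryo's own, and surplus molecules may carry no load. However, those would resemble the tailless control and pull our average towards zero. They can change the apparent force, but cannot create the lifetime increase. Transfer between crowded neighbours could do so if the tailless protein were packed much more densely, although full-length cadherin is at least as likely to cluster. We can check this by comparing junctions of similar brightness in the existing images.

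We might also wonder whether YFP matures incompletely at 14 °C, leaving some donors without acceptors. That would lengthen lifetimes, but the sensor and tailless control share the same fluorophores and incubation. It should mainly affect the force scale and is unlikely to produce a consistent difference between them.

We may conclude that the cadherin sensor bears tension, dependent on its cytoplasmic tail, at blastula junctions before gastrulation. The 2 pN is an approximate, calibration-dependent average over loaded and unloaded molecules at this expression level, so engaged molecules may bear more, and endogenous cadherin need not carry exactly the same load. Actomyosin is the likely source, though establishing that would require perturbing it.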